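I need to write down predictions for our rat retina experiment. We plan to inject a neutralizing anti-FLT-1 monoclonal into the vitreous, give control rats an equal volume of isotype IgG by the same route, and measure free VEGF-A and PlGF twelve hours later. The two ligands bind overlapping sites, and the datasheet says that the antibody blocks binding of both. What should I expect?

Needle injury can induce growth factors, but the controls get the same puncture.

I notice that I'm about to predict the breakup of existing pairs from evidence about keeping new pairs from forming. Something that bars entry needn't evict, and it may evict some occupants more readily than others. To the extent that a rise comes from eviction, it reflects that readiness as much as the number of occupants.

So both ligands might rise, or one might stay flat despite being abundantly bound, and I would then wrongly say that retinal FLT-1 ignores it. The antibody AF471 frees mouse VEGF-A but not detectably PlGF-2 from immobilized receptor. With no mechanism known, I can't say whether our monoclonal discriminates between the rat ligands, or in which direction.

Overlap doesn't ensure that a neutralizer releases both, so my predictions must wait for a displacement test on each. I'll let each rat ligand bind plated FLT-1 first, starting at 2 ng/ml for two hours. Then I'll add monoclonal or isotype for six hours, around the expected eye concentration and with ligand unchanged, and measure what is retained. A displaced ligand should rise if its pool is appreciable and clearance isn't too quick. For a resistant one, a flat level will tell me nothing about the pool, and I'll measure its complexes instead.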